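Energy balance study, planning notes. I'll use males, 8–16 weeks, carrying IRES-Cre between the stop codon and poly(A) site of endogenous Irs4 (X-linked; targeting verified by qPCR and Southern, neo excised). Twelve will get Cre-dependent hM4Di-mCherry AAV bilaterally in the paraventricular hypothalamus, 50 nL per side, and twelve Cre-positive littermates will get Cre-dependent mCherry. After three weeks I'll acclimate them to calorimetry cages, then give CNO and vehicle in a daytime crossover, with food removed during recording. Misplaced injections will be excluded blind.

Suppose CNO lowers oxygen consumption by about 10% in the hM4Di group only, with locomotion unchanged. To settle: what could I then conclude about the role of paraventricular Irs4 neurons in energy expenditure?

I could conclude that ongoing activity in paraventricular Irs4 neurons is needed to maintain normal daytime energy expenditure in adult male mice. Inhibiting them removes about a tenth of oxygen consumption, independently of eating and locomotion.

The crossover compares each mouse with itself, so body size can't explain the fall. The mCherry littermates share the allele, surgery and CNO exposure, so their lack of response rules out the drug alone. With food removed, the difference can't come from eating less during recording, and unchanged locomotion points to lower resting metabolism.

Calling these Irs4 neurons depends on Cre following the gene. Could it be active in the wrong cells? That would take substantial Cre expression in adult paraventricular neurons that aren't transcribing Irs4. Here Cre is translated from the endogenous Irs4 message, under the gene's own regulatory elements, with targeting verified and the neo cassette gone. The position effects of a random transgene don't apply. Transient expression during development doesn't matter either, because the virus arrives in adulthood and can only be recombined by Cre present then. Males have a single X, so there is also no mosaicism from X inactivation. I have no good reason to doubt the cells' identity, and the design can stand.

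The 10% is the effect of inhibiting the neurons I reach. Since neither transduction nor hM4Di silencing is complete, the whole population may contribute more. Reduced sympathetic drive to thermogenic tissue would be a plausible mechanism, though oxygen consumption alone doesn't identify the route.

For the write-up, I would say that acute inhibition of paraventricular Irs4 neurons lowers oxygen consumption by about 10% without reducing locomotion, indicating that they tonically support resting energy expenditure.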